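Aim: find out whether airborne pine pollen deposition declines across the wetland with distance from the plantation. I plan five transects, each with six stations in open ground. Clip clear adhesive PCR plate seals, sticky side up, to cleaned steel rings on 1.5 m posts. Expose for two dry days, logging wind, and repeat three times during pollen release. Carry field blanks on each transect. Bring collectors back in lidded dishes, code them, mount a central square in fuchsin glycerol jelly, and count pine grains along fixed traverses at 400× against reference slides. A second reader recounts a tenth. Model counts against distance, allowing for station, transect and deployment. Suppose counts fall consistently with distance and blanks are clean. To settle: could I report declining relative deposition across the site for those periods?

A relative gradient does not require the collectors to catch every grain, only that their efficiency stays reasonably similar along the transects. PCR seals are an improvised surface and may retain less pollen than a greased slide, but the same sticky film, rings, height and exposure are used throughout. A shared shortfall would lower all counts without creating a decline.

Wind is the strongest candidate for an unequal error. A plantation shelters its lee, and faster air farther out could change capture on a horizontal surface. However, every station stands in open ground, so there is no comparison between canopy and clearing, and some influence of airflow on settling is part of deposition itself. The wind log gives context for each exposure. I cannot exclude an effect on the steepness of the curve, but collection efficiency seems an unlikely sole explanation for a consistent decline across five transects and three deployments beside a large pollen source.

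I also wonder about moisture and counting. Dry days remove rain wash-off, while short exposures on raised posts limit splash and adhesive weathering. Dew remains possible, but nothing stated suggests that it tracks distance. The film or adhesive might take up fuchsin or look hazy, yet pine grains are large and distinctively winged, and that background would be common to all stations. Mounting the film directly avoids extraction losses, and a fixed central square keeps rim effects comparable. Clean blanks argue against handling contamination. Pine pollen from farther away would most likely add a broad background that flattens the gradient.

I would go ahead as planned and, given those results, report declining relative pine pollen deposition with distance from the plantation, as measured at collector height during the sampled periods. I am reasonably confident that the risk of a collection artifact creating the whole pattern is low. Your wording already avoids claims about absolute deposition onto vegetation or the entire season, so I see no need to alter the design.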